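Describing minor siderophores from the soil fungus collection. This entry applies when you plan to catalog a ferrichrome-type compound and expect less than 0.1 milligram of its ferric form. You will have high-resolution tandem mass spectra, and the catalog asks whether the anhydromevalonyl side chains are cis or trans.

1. Remove iron from a portion, since complexes apparently lack the distinguishing fragmentation. Use aqueous 8-hydroxyquinoline (60 °C, 30 minutes), five chloroform washes and C18 HPLC.
2. Fragment [M+H]⁺ at high resolution beside desferrirubin (trans) and desferrirhodin (cis), because evidence beyond this pair is thin.
3. Measure losses exactly, as acyl plus water (130.063 Da) mimics hydroxyornithine (130.074 Da). Strong hydroxyornithine loss indicates trans. Little of it, with dominant 112.052 Da acyl losses, suggests cis.
4. Catalog a clear match as provisional if the standards differ. Otherwise, purify more for NMR.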